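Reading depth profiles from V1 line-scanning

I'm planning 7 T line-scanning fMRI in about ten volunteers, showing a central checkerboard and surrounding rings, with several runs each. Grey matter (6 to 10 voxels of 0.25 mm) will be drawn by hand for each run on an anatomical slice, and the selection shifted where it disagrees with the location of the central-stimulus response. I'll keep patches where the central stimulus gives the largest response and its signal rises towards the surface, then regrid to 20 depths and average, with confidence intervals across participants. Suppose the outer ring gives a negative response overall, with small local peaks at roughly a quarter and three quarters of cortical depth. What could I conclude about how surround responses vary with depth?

Shifting the selection could manufacture peaks if you aligned on the outer-ring profile. You are using the central response, though, which locates grey matter without favouring bumps at particular depths in another condition. Residual misalignment would mainly blur them. The peaks lie three to five acquired voxels apart, so they are resolvable, although regridding adds no resolution.

Provided the peaks are consistent across participants relative to mid-depth, you can conclude that the surround response is negative overall and slightly less negative in upper and deep cortex. That fits feedback or horizontal input to those depths superimposed on suppression, although BOLD alone cannot identify the circuit.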